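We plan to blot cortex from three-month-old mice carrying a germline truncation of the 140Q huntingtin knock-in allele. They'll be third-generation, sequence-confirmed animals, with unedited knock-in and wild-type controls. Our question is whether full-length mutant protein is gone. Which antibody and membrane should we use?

Mosaicism is the usual fear after editing, but an inherited allele removes it. Shortening a protein can also change how well it is captured and recognised, making something present appear absent. Exon 1-sized huntingtin can be missed by 1C2 or lost from PVDF. Labs differ on this, so someone seeking that fragment should test mEM48 on nitrocellulose beside a repeat-matched control.

To mislead you, however, the missing fragment would have to bear on your conclusion. You're asking about full-length protein, at roughly 350 kDa, and the answer is the same whether or not a small band shows.

Use your ordinary full-length huntingtin blot, for which 1C2 and PVDF are reasonable choices. Look for the large mutant band in the unedited controls and its loss in the edited animals.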